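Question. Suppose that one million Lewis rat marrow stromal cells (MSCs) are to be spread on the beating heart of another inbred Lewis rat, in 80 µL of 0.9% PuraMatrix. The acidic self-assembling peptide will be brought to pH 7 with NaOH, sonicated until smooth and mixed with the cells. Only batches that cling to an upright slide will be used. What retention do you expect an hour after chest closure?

Model answer. Rejection is no concern, since donor and recipient share an inbred strain. What matters is that a material meant to set on its target is being adjusted, and then broken up, before it gets there. If an adjustment starts the setting early, breaking up the product probably gives fragments that no longer join into a sheet. These may cling to something still, yet be shed from something wet and moving.

Here NaOH clumps the peptide and increases cell death, probably because of the clumps. Sonication restores viability, but the milky product almost entirely leaves the heart within an hour. Expect poor retention despite a passed slide test, which could wrongly be blamed on the cells.

The peptide should not be neutralized. Mixed with cells in Hanks' balanced salt solution (HBSS), it sits at pH 4–5, which MSCs tolerate for an hour, and it stays on the heart. Bring 29 µL of 2.5% stock to 40 µL with concentrated sucrose, giving about 10% sucrose. Once the heart is exposed, mix gently with the cells in 40 µL HBSS and apply dropwise.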